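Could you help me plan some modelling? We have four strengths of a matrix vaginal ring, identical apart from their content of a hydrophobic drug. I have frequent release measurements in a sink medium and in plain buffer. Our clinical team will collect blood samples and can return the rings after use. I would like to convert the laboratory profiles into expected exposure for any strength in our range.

Sink profiles show what a matrix can supply, while release during wear also depends on how quickly dissolved drug is removed. With only about 0.5–0.75 mL of vaginal fluid, a hydrophobic drug may reach saturation even as absorption continues. Beyond some loading, delivery then levels off.

1. Compare the buffer profiles in milligrams. Take overlap as an early sign of that limit, remembering that the vessel itself may be responsible.
2. Above all, get the rings back and measure what remains. Similar losses across strengths, far below sink release, indicate a ceiling.
3. Describe each sink profile with a burst plus fast and slow exponential pools. Leave their sizes alone, divide both rate constants by (1 + γ), and solve for the γ matching that strength's mean loss. A single conversion cannot flatten profiles that differ.
4. Fit γ against loading, staying inside your range, and use the slowed rates in a population model of blood levels and individual losses.
5. Predict a withheld strength, aiming within 10% for total exposure and peak. Experience is limited to one product, and peaks are less dependable.

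Keep your sink assay for batch control.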